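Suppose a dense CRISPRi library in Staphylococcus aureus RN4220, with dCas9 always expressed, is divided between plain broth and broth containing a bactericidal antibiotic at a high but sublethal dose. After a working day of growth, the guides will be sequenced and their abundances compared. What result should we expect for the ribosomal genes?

A strain growing at a fraction w of the neutral rate changes in relative abundance by 2^((w−1)G) over G neutral doublings. With w = 0.2 and G = 10, it falls 256-fold, so 500 starting reads become about two. Accordingly, many strong, coding-strand ribosomal guides vanish from both cultures, and their ratio says nothing about the drug.

Template-strand guides repress mildly, keeping w nearer 1, and remain countable. For many ribosomal genes in this system, expect them to gain relative fitness under several bactericidal antibiotics, although direction depends on gene and drug.

The scoring rule follows. Use coding-strand guides unless they fall below 10 reads in both arms. There, calculate normalized log2(treated/untreated) for template-strand guides separately, label them as partial knockdowns, and compare them with intergenic guides. A flat score is inconclusive.

If the drug leaves w unchanged, the formula still gives a log2 shift of (1−w)(G_untreated−G_treated). Fewer treated doublings could therefore mimic protection. Test positive shifts by counting colonies of one or two guide strains and a non-targeting control, with and without drug.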